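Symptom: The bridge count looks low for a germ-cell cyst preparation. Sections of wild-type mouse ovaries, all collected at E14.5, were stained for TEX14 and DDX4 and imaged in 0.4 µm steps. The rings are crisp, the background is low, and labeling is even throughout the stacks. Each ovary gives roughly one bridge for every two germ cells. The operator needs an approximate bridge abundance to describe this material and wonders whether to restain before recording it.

Diagnosis: Nothing here calls for restaining. TEX14 seriously undercounts bridges when they are too young to have accumulated it. At E12.5 it misses about half of those visible with RacGAP, so early samples and comparisons across ages need RacGAP for counting, with TEX14 scored separately for maturity.

These ovaries, however, are all wild type and E14.5. By that stage, roughly nine in ten bridges carry TEX14, typically as complete rings. No younger group or mutant is being compared, and a shortfall of around a tenth is acceptable for an approximate description. About half a bridge per germ cell is a reasonable value at this age.

Action: Keep the existing counts. Confirm as usual that each ring or side-on bar lies between two germ cells and is counted only once through the stack. Divide by the germ cells in the same volume, then summarize across ovaries and record the result as TEX14-positive bridges per germ cell. Each bridge serves two cells, so this value corresponds to about one connection per cell.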